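A label is exclusive only among the cells on which somebody has tried it. Immunologists use fluorescent bacterial sugars to find B cells that recognise those sugars. But group B Streptococcus probes light up other B cells too, probably by sticking to receptors for sialic acid, and the count swells.

Geneticists use OX40-Cre mice to delete genes in activated T cells. The deletion also happens in epidermis, so T cells can be blamed for disease that starts in the skin. Both labels collect strangers.

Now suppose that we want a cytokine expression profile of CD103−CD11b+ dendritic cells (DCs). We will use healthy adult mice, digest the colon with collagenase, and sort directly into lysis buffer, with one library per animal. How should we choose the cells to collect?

Whatever rule we borrow will define the sample, and any unrelated cell that satisfies it will donate its properties to our target. Our probe or driver would be the customary CD64−CD11c+CD24+ gate. Our strangers are colonic macrophages lacking CD64, F4/80, CD88 and CX3CR1, whose abundant Il6 we would credit to DCs.

About 30% of that CD103−CD11b+ gate is CD14+, but this fraction includes real DCs, so discarding it also distorts the profile. Stain CD14 and CD26 together, keeping CD14 out of the dump channel. Leave out the CD14+CD26− macrophages, and collect CD14−CD26+ and CD14+CD26+ DCs in separate tubes.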